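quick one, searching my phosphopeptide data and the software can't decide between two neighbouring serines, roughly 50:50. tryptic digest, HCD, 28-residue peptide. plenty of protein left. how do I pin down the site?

My best bet is a targeted rerun with EThcD or ETD, which keeps the phosphate on the fragments. With adjacent serines, only cleavage between them distinguishes the sites, and HCD can easily miss that in a 28-mer.

1. Check your existing spectra first for phosphate-bearing b or y ions from that bond. Don't rely on ions that have lost 98 Da, since they look like unmodified fragments that have lost water. Also extract the precursor chromatogram, as two peaks could mean both sites are used.
2. Target the 3+ or 4+ precursor by EThcD, with roughly 25% supplemental activation and high-resolution fragment detection, and collect several scans across the peak.
3. If you only have HCD, shorten the peptide. Digest in silico with Glu-C, Asp-N or chymotrypsin, alone or with trypsin, and pick whichever gives about 8 to 15 residues around the site. Digest 5 to 10 µg and run it targeted, with stepped collision energies around 25, 30 and 35.
4. If it's still ambiguous, buy both synthetic phosphopeptides and compare retention times and spectra. Serine-to-alanine mutants are another fallback, though a kinase can switch to the neighbour.

I'd accept a localisation probability above 0.95 backed by visible site-determining ions. Good ions for both positions mean you probably have a real mixture, since these isomers can coelute.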